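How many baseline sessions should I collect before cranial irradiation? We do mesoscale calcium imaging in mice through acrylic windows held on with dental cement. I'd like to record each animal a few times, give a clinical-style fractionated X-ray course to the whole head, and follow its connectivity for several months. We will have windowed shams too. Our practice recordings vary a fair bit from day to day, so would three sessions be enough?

I would skip the baselines and postpone surgery until after the last fraction. X-rays can spoil the clarity of a window already on the head, and noisier signals drag correlations toward zero, which looks like lost connectivity. Your shams won't catch it because their windows get no dose. Use a randomized, age-matched, unirradiated group as your reference, implanted and imaged on the same dates as the treated mice. Nobody has pinned down the artifact's size. To gauge yours, track vessel sharpness and raw brightness in spare windowed mice, with and without exposure.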